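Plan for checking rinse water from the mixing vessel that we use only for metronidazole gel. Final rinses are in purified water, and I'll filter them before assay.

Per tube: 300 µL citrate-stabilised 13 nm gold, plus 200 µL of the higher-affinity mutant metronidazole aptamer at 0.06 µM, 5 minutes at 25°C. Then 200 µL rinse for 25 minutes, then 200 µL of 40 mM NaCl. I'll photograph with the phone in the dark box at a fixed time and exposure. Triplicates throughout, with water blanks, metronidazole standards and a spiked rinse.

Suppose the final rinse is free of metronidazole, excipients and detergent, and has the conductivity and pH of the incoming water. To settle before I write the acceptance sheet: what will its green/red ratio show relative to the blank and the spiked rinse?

The clean rinse should read like the water blank. With no metronidazole to bind, the aptamer stays on the gold and protects it against the added salt, which is about 9 mM in the final 900 µL. The tube stays red and its green/red ratio stays low. In the spiked rinse, drug takes up aptamer, the particles aggregate towards purple-blue, and the ratio rises.

A false signal could arise if a related compound such as ornidazole bound the aptamer, or if another antibiotic aggregated the gold directly. That would require the compound to be in the rinse. This vessel handles only metronidazole gel and is rinsed with purified water, so there is no credible source of another antibiotic, and the aptamer's selectivity has no bearing on this result. The rinse also contains no excipients or detergent and matches the incoming water in conductivity and pH, so it is effectively the same sample as the blank.

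For the acceptance sheet, a clean rinse should fall within the replicate scatter of the same-run blanks. The spiked rinse, dosed within the working range, should lie clearly above that scatter and near the matching standard. A pass is recorded as metronidazole below the assay's detection limit.

The straightforward reading holds: the final rinse will have a green/red ratio indistinguishable from the blank and clearly lower than the spiked rinse.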